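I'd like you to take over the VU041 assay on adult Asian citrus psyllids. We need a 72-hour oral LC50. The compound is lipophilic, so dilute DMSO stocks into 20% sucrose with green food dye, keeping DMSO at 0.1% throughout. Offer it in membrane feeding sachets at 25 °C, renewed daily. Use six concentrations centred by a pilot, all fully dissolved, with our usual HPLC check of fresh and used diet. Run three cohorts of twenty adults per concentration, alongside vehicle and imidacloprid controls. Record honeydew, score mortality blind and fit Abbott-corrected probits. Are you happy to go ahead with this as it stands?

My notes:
The number wanted is the concentration in the diet that kills half the adults by 72 hours. My first question is whether the psyllids will meet the concentration on the label. A lipophilic compound in 20% sucrose with only 0.1% DMSO could precipitate at the top of the series or disappear into the membrane at the bottom, distorting the slope. But all six concentrations are dissolved, sachets are changed daily, and HPLC of fresh and used diet will show any loss. That is covered.

Intake deserves more thought. VU041 inhibits inward rectifier potassium channels, which matter in insect salivary glands, so doubling the concentration may not double the amount swallowed. Some insects could die partly because they stop feeding and dry out. That would undermine a dose per insect or a claim about mechanism, but a dietary LC50 legitimately includes such deaths. Those channels also support excretion, so less green honeydew need not mean proportionally less drinking. Since honeydew never enters the fit, the estimate is unaffected.

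Could reduced feeding flatten mortality so much that it never crosses half within the soluble range? The pilot would expose that before I committed the main cohorts, and centring on it should put points on both sides of the midpoint. Sixty adults per concentration, across three cohorts, is reasonable for estimating the middle of a curve.

That leaves deaths unrelated to the compound. Three days on sucrose sachets at 25 °C is an ordinary demand on adult psyllids, and the solvent level is low and constant. The vehicle group captures any cost of dye, DMSO and handling, while Abbott's correction deals with modest background losses. Imidacloprid shows that the sachets can deliver a lethal exposure, and blind scoring keeps my expectations out of calls on sluggish insects.

I'm confident the design answers the question asked. I'll say yes and run it as written, starting with the pilot.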